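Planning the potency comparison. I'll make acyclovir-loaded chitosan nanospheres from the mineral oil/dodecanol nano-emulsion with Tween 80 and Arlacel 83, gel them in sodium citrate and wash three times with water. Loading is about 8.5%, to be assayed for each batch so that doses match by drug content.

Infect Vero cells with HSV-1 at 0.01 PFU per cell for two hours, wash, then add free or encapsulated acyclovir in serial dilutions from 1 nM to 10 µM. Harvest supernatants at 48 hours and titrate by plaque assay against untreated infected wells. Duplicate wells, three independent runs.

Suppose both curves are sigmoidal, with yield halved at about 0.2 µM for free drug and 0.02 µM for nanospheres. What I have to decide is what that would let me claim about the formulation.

The useful starting point is how much carrier the cells see. Acyclovir at 0.02 µM is about 4.5 ng/mL, so at 8.5% loading your halfway point corresponds to roughly 50 ng/mL of nanospheres. Even the 10 µM dose contains only about 26 µg/mL.

Chitosan or residual surfactant and dodecanol could injure Vero cells and lower virus yield. To explain the shift, though, they would have to impair virus production substantially at 50 ng/mL of total material. Chitosan toxicity generally needs tens to hundreds of micrograms per millilitre or more, and residues would be only a fraction of the washed particles' mass. Toxicity might affect the top of the curve, but it is very unlikely to set the midpoint.

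The carrier could also bind progeny virus or carry drug into the plaque assay. Direct antiviral effects of chitosan would again be expected at much higher concentrations. Near the midpoint, the supernatants will still contain abundant virus and need extensive dilution before plaques can be counted, making drug carryover negligible. Adding treatment after adsorption also excludes interference with the initial infection.

You could therefore claim that encapsulation makes acyclovir about ten times more potent, by drug content, at reducing 48-hour HSV-1 yield in Vero cells. Report both half-maximal concentrations and the confidence interval for their ratio. Matched blank nanospheres and a viability curve would document the carrier's inactivity and allow you to assess selectivity, but I would not expect them to overturn the result.

The likeliest explanation is better delivery, through particles settling on, adhering to or entering the cells. These curves do not distinguish those routes, so a claim of increased uptake would need intracellular drug measurements. Nor do they establish better performance in skin or animals, or activity against thymidine kinase-deficient virus, since the delivered acyclovir still needs that enzyme.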